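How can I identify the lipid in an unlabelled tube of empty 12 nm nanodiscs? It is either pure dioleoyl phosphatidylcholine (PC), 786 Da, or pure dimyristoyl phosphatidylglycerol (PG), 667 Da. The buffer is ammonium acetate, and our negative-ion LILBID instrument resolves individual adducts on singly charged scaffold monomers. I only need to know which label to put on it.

Best answer. You needn't worry about confusing charge states, since you can work with singly charged monomers.

Comparing an anionic lipid with a zwitterionic one does invite a mistake about how much stays bound. Extra bonding groups don't raise retention here, possibly because the scaffold mostly grips tails. Dioleoyl PC and PG give similar counts, and dimyristoyl PG gives about half as many. Anyone who took the broader peak to mean the anionic lipid would mislabel your tube.

Resolved adducts, though, let you identify it by mass in the normal way. Retention determines how many rungs the ladder has, and cannot change the distance between them. Raise the laser energy until the monomer's adduct series appears, measure across several consecutive peaks, and divide by the number of intervals. A spacing near 786 means dioleoyl PC, and one near 667 means dimyristoyl PG.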